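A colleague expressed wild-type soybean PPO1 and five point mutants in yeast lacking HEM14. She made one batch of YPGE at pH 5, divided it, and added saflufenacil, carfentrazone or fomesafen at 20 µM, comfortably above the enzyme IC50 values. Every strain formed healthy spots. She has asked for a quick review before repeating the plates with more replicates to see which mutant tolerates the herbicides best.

More replicates will not help while wild type grows freely. These plates cannot separate a resistant enzyme from one that never met enough herbicide.

Dose and pH both need changing. Inhibition on agar can take 200–600 times the purified enzyme's IC50. Saflufenacil also works better in acid, probably because its uncharged form enters cells, and pH 5 provides only about a fifth as much of that form as pH 3. Carfentrazone works better at pH 6 than at pH 3, so acidifying everything is no solution. She should repeat the work as follows.

1. Make two lots of YPGE, at pH 3 and pH 6. Acidify only once the autoclaved medium has cooled, as hot acid breaks down agar.
2. Dissolve the herbicides at 100 mM in DMSO. Add saflufenacil at 5 mL per liter to the pH 3 medium for 500 µM, and carfentrazone at 1 mL per liter to the pH 6 medium for 100 µM. Look for precipitation, and note whether the carfentrazone is ester or acid.
3. Pour controls without herbicide at the same pH and solvent level, initially 0.5% and 0.1% DMSO, respectively. All six soybean strains should grow, and an empty-vector strain should not.
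4. Spot wild type on twofold dose series around those concentrations at both pH values. For each herbicide, keep a combination that nearly eliminates growth. This step matters most, because the suggested values come from qualitative work with one PPO1 in one yeast background.
5. Test the mutants beside wild type under the chosen conditions, with about four biological replicates, each judged against its matched control.

Fomesafen may leave wild type growing even at 500 µM at either pH, despite its potency against the enzyme. In that case, she needs enzyme or whole-plant assays. She should not read the final plate doses as a potency ranking or a measure of field resistance.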